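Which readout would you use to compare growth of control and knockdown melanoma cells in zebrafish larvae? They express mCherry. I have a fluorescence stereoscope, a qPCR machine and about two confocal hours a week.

I'd use the stereoscope daily and measure each larva's fold change in mCherry area × mean intensity, which corrects for uneven injections. Keep fish singly, fix exposure, orientation and threshold, and analyse blind. Start with 30 to 40 per group across three clutches, injecting both lines each session.

- Melanoma in yolk can shrink, or grow and then drop around 5 to 6 dpf. Lines and labs differ, so pilot yolk against perivitelline space. Compare growth up to any peak, otherwise to day four after injection.
- Spend the confocal hours on about ten grafts per group, stained for EdU or cleaved caspase-3, to separate slower division from death.
- Use human Alu qPCR instead if human cells disperse widely or melanin masks the fluorescence. It is terminal, so pool about five larvae per sample and normalise to a zebrafish gene.

Record graft loss separately, and check that both lines are equally bright and that the knockdown holds at your incubation temperature.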